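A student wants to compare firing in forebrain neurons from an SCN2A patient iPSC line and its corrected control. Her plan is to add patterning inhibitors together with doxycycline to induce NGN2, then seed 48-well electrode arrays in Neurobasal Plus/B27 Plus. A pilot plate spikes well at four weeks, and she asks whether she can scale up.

**Does the spiking establish forebrain identity?**

No. Immediate Plus exposure steers young NGN2 neurons toward posterior fates, even after patterning, and those neurons also fire.

**What should she change?**

Above all, she should seed in standard Neurobasal with retinoid-free B27 and introduce Plus seven days later. She should also finish four to six days of patterning, preferably six, before doxycycline.

**How can she tell that it worked?**

Two weeks after seeding, most cells should express FOXG1 and TBR1, and HOXA1 should be lower than in sister wells seeded directly into Plus.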